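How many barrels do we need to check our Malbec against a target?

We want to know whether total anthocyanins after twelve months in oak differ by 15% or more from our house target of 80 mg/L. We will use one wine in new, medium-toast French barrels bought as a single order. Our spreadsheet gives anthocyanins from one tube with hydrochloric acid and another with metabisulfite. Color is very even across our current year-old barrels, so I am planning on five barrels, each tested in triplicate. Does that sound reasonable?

With that assay you could need around fifty. Try another assay before paying for them.

Your spreadsheet takes the acid reading and deducts a multiple of the color that survives sulfite. After a year, much of the pigment may be polymeric, leaving a small difference that swings widely when either reading moves. Color intensity can have a between-barrel coefficient of variation (CV) of 3% while these anthocyanin values have one of 30–50%. Even color is therefore no guide.

Start with your year-old barrels. Draw a separate sample from each, and test it in triplicate by both your present assay and either the pH-differential assay or HPLC. The alternatives can show CVs of 3–10%. Why they come out lower is unresolved, and the evidence is sparse, so see whether it holds in your cellar.

Next, calculate each assay's CV across barrel means. To see how much is due to the barrels, use barrel CV² = observed CV² − assay CV²/3. Expect replicate noise to explain very little of a large CV, which is why extra tubes will not rescue five barrels.

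Then calculate n = (2.8 × CV/15)² and round up. This gives 80% power at 5% significance against a fixed target. A CV of 30% calls for 32 barrels, and 50% calls for 88. At 10% it gives four, although I would use about six because the formula is optimistic for small counts. Comparing two treatments would take double the number in each.

If you switch assays, restate your target for the new one, since their values need not agree. If neither is affordable, settle for less precision, or judge the wine on color intensity or polymeric pigments if those serve your purpose.

Finally, report the CV and confidence interval from the trial's own barrel means. My ranges are only rough starting points for new, medium-toast French oak.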